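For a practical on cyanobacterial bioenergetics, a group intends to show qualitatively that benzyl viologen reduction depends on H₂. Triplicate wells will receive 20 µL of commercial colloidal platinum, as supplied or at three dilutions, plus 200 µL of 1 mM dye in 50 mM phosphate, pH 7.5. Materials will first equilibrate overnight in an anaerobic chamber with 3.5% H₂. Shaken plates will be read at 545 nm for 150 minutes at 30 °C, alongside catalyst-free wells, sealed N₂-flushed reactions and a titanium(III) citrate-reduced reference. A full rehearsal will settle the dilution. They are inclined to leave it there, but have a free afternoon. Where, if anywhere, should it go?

At pH 7.5 and 30 °C, 3.5% H₂ sets a potential near −410 mV, against roughly −360 mV for benzyl viologen. Substantial reduction is therefore favorable, and even a small fraction of 1 mM dye will give visible color.

Suppose the platinum wells turn purple. A stabilizer or leftover reductant in the commercial colloid could do that without H₂, but it would also color the sealed N₂-flushed reactions. Reduction by light or buffer contaminants would appear in the catalyst-free wells. Platinum itself absorbs and scatters light, but that contribution is present from the start and under N₂, and it looks quite different from the purple titanium-reduced reference. Trace oxygen could keep the N₂ reactions misleadingly pale, but it is consumed as it oxidizes the radical, so traces could hide only a little reduction, too little to explain a strong contrast.

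Suppose instead that the contrast is missing. If everything stays pale, the cause could be residual oxygen, inactive catalyst or slow gas transfer. Overnight equilibration addresses the first, while shaking for 150 minutes addresses the last, and the reference establishes that reduced dye can be detected. An inhibitory coating on the platinum remains possible, but the rehearsal across four concentrations would reveal it before any student arrived.

If both atmospheres give color, hydrogen carried over in solution or on the platinum could be responsible. That supply is finite, whereas the open wells are continually replenished, and the full rehearsal includes the very control that would show whether flushing is adequate. Likewise, a reaction that finishes too quickly or exceeds the reader's range will be apparent when the dilution is chosen. Radical dimerization and modest evaporation would complicate rate measurements, but neither undermines a qualitative comparison.

Each plausible failure is either distinguished by an existing control or exposed by the rehearsal already scheduled. The group can leave the plan as it is and keep the afternoon free.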